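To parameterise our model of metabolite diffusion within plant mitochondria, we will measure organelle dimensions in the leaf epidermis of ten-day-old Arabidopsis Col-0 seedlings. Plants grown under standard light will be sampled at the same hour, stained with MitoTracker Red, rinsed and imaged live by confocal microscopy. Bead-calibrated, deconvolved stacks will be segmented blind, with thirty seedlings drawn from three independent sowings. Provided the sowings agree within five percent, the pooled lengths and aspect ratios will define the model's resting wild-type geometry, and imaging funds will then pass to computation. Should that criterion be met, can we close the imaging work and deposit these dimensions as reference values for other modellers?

What does agreement between sowings establish? It shows that the procedure is repeatable. Would I also see agreement if the procedure changed every seedling's mitochondria in the same way? Yes, so I need to look at what the samples share.

Is it growth or analysis? Fixed lighting and sampling time control daily variation. Blind segmentation limits observer bias. Beads and deconvolution help with blur, although widths remain near the resolution limit and will be less certain than lengths.

Is it the preparation? That worries me more. Plant mitochondria fuse and divide constantly, and their shape responds to stress. These seedlings must be soaked, rinsed, mounted and illuminated. Immersion and a coverslip can restrict oxygen, which can enlarge and elongate mitochondria. Handling and light stress can instead round or fragment them. MitoTracker Red is itself a reactive cation that accumulates in the organelle and can disturb its function. I can't predict the net direction, but all three sowings would inherit it.

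Could some mitochondria be absent from the images? Uptake depends on membrane potential and on passage through the cuticle. Weakly stained organelles could drop out, and unevenly stained long ones could be split into short objects. Damaged cells may stain best and so be overrepresented. More seedlings wouldn't reveal any of this.

Does it matter for the model? Diffusion time scales with length squared. A 20% overestimate of length becomes a 44% overestimate of time.

I wouldn't close the imaging on that criterion alone. I consider a shared preparation bias a substantial risk, though not a certainty. I'd fund one small comparison in Col-0 expressing a matrix-targeted fluorescent protein. Image intact seedlings immediately after gentle, aerated mounting, and compare them with siblings taken through your full staining protocol, measuring both in the protein channel. If those agree with each other and with your dye measurements, deposit the values as epidermal references. Otherwise, use the minimally handled geometry.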